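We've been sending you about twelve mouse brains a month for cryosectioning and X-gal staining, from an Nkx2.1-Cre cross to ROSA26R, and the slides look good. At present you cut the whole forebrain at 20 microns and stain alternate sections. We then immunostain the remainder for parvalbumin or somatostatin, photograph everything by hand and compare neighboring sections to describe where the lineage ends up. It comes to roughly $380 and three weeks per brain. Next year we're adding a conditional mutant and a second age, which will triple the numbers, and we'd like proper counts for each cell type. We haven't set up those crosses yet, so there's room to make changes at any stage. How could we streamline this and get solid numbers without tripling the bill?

I would replace ROSA26R with the tdTomato reporter Ai14 before you set up the crosses. Its native fluorescence lets you stain parvalbumin and somatostatin in green and far red on the same section. That eliminates X-gal and gives you true cell-by-cell identification, which neighboring sections cannot provide.

Perfuse with 4% paraformaldehyde, postfix for four hours to overnight, and have us cut 40 micron floating sections through just the regions you need. Stain one series in six and bank the rest in cryoprotectant at minus 20°C. That is about a twelfth as many stained sections as you handle now. Use primaries from different species, and optimize for somatostatin, usually the harder stain.

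Replace hand photography with slide scanning, then detect and classify cells in QuPath, checking a subset manually and by confocal. Report the density of tdTomato cells and the fraction carrying each marker, blind to genotype. Start with five or six animals per genotype and age, drawn from at least three litters, and refine that from pilot variance. You may need far fewer than 36 brains a month.

When planning the crosses, check whether your floxed gene is on chromosome 6 with Rosa26, and use Cre-positive littermate controls. Parvalbumin is unreliable for counts before about three to four weeks, and the common Nkx2.1-Cre transgene underlabels the dorsal MGE, so some somatostatin cells will be tdTomato-negative. If you must keep ROSA26R, a beta-galactosidase antibody allows the same triple labeling, though its punctate signal is harder to count automatically. ROSA26R labels neurons well with many drivers but may miss some in certain lineages, so if a conclusion rests on absent label, cross-check with a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ.

Send us three pilot brains first so we can establish the actual cost and turnaround, including scanning, before you scale up.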